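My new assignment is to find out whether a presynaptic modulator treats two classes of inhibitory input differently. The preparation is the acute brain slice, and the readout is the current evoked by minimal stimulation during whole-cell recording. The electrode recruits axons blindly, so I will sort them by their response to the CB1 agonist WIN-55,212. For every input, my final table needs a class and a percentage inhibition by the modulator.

A hasty result would confuse leftover cannabinoid suppression with the modulator's effect. WIN is lipophilic, and after 10 minutes or more it washes out poorly. Chasing it with an antagonist would leave the receptors occupied. However, I do not need a plateau to assign a class. A brief exposure under fast flow can reverse, probably because little drug builds up in the tissue.

1. I will run submerged 300 µm slices at 10-12 ml/min and about 32 °C, block ionotropic glutamate receptors, and collect 5 minutes of baseline, stimulating just above threshold every 10 seconds.
2. I will deliver 1 µM WIN for 2 minutes only. Sensitive inputs should sink to around 60% of baseline, though this varies widely. I will average those few sweeps, failures included, and compare them with baseline stretches of equal length.
3. I will wash for about 5 minutes with no antagonist. The mean must settle back into its baseline range, or I keep washing or abandon the recording.
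4. Next comes the modulator. For baclofen, I would use 10 µM for 5 minutes and measure minutes 3-5. An outward current of roughly 90 pA at −65 mV with a potassium-based internal confirms delivery.
5. I would then replace baclofen with 5 µM CGP55845, since recovery argues against rundown.
6. I will finish WIN-insensitive inputs with 10 µM arecaidine but-2-ynyl ester tosylate, an M2 agonist that roughly halves putative parvalbumin inputs.

The washout rests on little evidence, so I will hold pulse length and flow fixed and pilot any departure. If recovery fails, I can move WIN to the end. Recovered amplitude does not prove that every receptor is empty, so I need modulator-first controls if receptor interactions matter. I will not report the dip as maximal CB1 inhibition, which it probably underestimates.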